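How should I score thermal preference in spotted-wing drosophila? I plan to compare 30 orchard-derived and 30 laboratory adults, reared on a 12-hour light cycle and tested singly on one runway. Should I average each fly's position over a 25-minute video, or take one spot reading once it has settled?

Consider what each option costs when multiplied by sixty. Observation that continues after a response has levelled off adds little, while delaying every subject behind it. If the trait has a daily rhythm, that delay enters the data.

Your videos alone would take 25 hours. In Drosophila melanogaster, preference rises through the light period. If your species does likewise, late flies will read warmer, obscuring the difference between stocks.

I would choose the spot reading, after a check. A solitary melanogaster settles in about three minutes, and reading it then gives much the same result as waiting 10–20. The reason is unknown, so I can only suspect that yours is similar. Compare 3, 10 and 20 minutes with about a dozen flies each, and adopt the earliest time beyond which drift is negligible. If three minutes holds, allow two for handling and test twenty flies on each of three afternoons, alternating stocks within a fixed two-hour slot.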